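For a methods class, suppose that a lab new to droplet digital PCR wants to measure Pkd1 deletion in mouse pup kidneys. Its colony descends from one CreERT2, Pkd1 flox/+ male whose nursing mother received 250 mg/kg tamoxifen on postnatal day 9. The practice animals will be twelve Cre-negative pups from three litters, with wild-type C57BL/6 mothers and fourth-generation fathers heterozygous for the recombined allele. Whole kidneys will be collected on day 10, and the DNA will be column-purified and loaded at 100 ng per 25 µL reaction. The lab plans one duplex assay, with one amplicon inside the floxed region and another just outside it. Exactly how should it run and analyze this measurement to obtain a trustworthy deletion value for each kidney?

What should these kidneys contain? The mothers are wild type and the fathers transmit either an intact or an already recombined allele. Each pup should therefore be 0% or 50% deleted throughout.

Could excised DNA fool the assay? After recent Cre activity, excised circles can retain the inside amplicon and hide deletion. Here the excision happened in an ancestor, and the pups lack Cre, so I can dismiss circles, mosaicism and tamoxifen carryover. The pseudogenes that complicate human PKD1 assays are absent in mice.

Is the loading too high? At about 3 pg per haploid genome, 100,000 pg/3 pg/25 µL gives about 1,330 copies per µL. Assuming 0.85 nL droplets, that is 1,330 × 0.00085 = 1.13 copies each, leaving exp(−1.13) = 32% negative, which is ample.

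Does it matter that neighboring amplicons travel together? It produces excess double-positive droplets, but each channel's Poisson estimate remains valid when all its positives are counted. Column purification also shears DNA, so I see little need for digestion to reduce viscosity.

How would I run it, then? I would keep the planned duplex, using FAM inside and HEX outside, with probe supermix, 900 nM primers and 250 nM probes. Generate droplets, heat at 95 °C for ten minutes, run 40 cycles of 94 °C for 30 seconds and 60 °C for one minute, and finish at 98 °C for ten minutes. Include no-template and known wild-type wells to place the thresholds and confirm a wild-type ratio near one.

For wells with at least 10,000 droplets and clear clusters, calculate each channel's occupancy as −ln(negative droplets/total droplets). Report percent deletion as 100 × (1 − inside occupancy/outside occupancy), with its confidence interval. I confidently expect values within a few points of 0% or 50%, with each pup equally likely to fall in either group.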